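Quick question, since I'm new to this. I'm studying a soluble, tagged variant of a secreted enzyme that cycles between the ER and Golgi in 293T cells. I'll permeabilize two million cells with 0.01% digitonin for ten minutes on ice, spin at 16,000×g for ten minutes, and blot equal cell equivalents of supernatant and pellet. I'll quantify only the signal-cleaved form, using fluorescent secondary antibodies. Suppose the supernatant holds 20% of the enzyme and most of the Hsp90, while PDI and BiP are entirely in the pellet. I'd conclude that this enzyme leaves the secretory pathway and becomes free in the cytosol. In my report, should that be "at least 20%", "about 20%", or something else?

The measurement itself is reasonable. Equal cell equivalents and fluorescent detection support a quantitative fraction, and counting only the signal-cleaved form largely excludes protein that never entered the ER. Hsp90 release shows that most plasma membranes opened. Incomplete release of cytosol might tempt you to write "at least", but that requires all the enzyme in the supernatant to have been cytosolic beforehand.

Consider where the enzyme is when digitonin arrives. Some is in the ER, some in the intermediate compartment and Golgi, and some in small carriers travelling between them. The ER portion should stay enclosed, and retention of PDI and BiP argues well against general ER rupture. Those proteins are overwhelmingly in the ER, however, so they say little about the other compartments. Golgi membranes contain more cholesterol and are more susceptible to digitonin. Your low concentration limits that risk, but these controls do not exclude it.

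The spin is the larger weakness. Ten minutes at 16,000×g pellets permeabilized cells and large organelles, but does not reliably pellet small transport vesicles or Golgi fragments. Any that escape the cells will remain beside Hsp90, and sample buffer will then release their contents. A cycling enzyme could be enriched in those carriers while PDI and BiP are barely detectable. It would also be signal-cleaved, so your blot could look exactly as described with no free cytosolic enzyme at all.

Write "20% of the signal-cleaved enzyme was recovered in the 16,000×g digitonin supernatant". I am confident these data establish neither "at least" nor "about" 20% cytosolic, although some may be. Before claiming escape from the pathway, spin that supernatant at 100,000×g for an hour and quantify what stays soluble, then blot the same fractions for a soluble Golgi luminal protein to check for leakage.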